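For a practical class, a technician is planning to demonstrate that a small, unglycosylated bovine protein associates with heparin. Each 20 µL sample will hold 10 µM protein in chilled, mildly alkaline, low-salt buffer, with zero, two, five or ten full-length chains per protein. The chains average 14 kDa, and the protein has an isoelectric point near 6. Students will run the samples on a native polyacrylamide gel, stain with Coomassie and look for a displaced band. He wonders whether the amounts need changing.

These doses would raise concern if the samples were headed for deuterium labeling, digestion and mass spectrometry. In that kind of footprinting, long heparin can make a small protein in low salt appear shielded from end to end and spoil peptide recovery, even at one chain per protein. Findings on this are mixed across labs, so the sensible course there is to try five proteins per chain, label for 30 seconds, and compare with two per chain, one per chain and no heparin.

The class will only be looking at a band on a native gel. The protein stays whole, and nobody will infer which residues touch the sugar. Sequence coverage and local protection play no part in the answer. Generous heparin favors the bound form, which is just what a visible demonstration needs.

He can prepare it in the standard way. First, he should make up the three heparin samples at 20, 50 and 100 µM chains, corresponding to 0.28, 0.70 and 1.4 mg/mL. Protein concentration and final volume should match the heparin-free sample. An additional tube with the highest heparin dose and no protein will serve as a staining blank.

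Next, he should leave the mixtures on ice for about 20 minutes and add a glycerol loading buffer, omitting SDS, reducing agent and heating. The gel should run cold in a mildly alkaline buffer, toward the positive electrode. With its isoelectric point near 6, the free protein will be negatively charged and should enter the gel, as should the complex.

Finally, students should stain, destain and compare each lane with protein alone. Fading of the free band, accompanied by a new band or smear, indicates association. A smear is unsurprising, because heparin chains vary in length.

The amounts suit the purpose, and he should keep all three excess-heparin lanes.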